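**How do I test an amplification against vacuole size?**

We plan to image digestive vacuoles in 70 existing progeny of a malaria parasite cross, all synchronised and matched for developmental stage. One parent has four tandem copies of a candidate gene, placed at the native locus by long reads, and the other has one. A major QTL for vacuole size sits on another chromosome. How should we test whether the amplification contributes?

**Best answer**

Most people would first worry that vacuoles grow as parasites mature, but your stage matching covers that.

I would look harder at the kind of variant you are following, a run of repeated units. Such runs can lengthen or shorten while the sequence on either side is inherited intact. Knowing where one sits tells you which markers travel with it, but leaves open how much of it each offspring has.

In this parasite, progeny with a four-copy parent's haplotype can carry anything from one copy to five. The evidence is too narrow to say how often that applies to other arrays. If yours loses copies, though, the two haplotype classes will have more similar vacuoles than you expect, and a scan could miss the gene even after adjustment for the major QTL.

So make measured copy number your predictor. Take DNA from each of the 70 imaged cultures, and use quantitative PCR or divide deduplicated read depth over the repeat by that over single-copy flanks. Tabulate counts against major-QTL genotype to see which combinations are scarce. Then fit:

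size = a + b × copies + c × genotype + d × copies × genotype

Report a slope and confidence interval for each background. Finally, repeat the test among carriers of the amplified parent's haplotype, to separate dosage from linked variants.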